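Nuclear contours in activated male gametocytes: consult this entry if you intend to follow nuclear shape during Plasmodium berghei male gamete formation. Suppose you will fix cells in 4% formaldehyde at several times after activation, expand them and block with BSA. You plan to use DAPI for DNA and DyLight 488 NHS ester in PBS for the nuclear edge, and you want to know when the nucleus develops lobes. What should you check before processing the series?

Check the dye diluent before interpreting a faint or broken edge as a change in shape. In expanded asexual P. falciparum, dye in PBS emphasises protein-dense structures such as the centriolar plaque. Dye in 3% BSA/PBS outlines the nuclear membrane, along with the parasite and red cell membranes. Your cells differ in both species and stage, so the same switch may or may not help.

To find out, cut two pieces from a single expanded, blocked gel. Give one 10 µg/mL dye in PBS and the other 10 µg/mL dye in 3% BSA/PBS, with DAPI in both. The BSA has to be present during staining, since blocking by itself leaves the protein-dense pattern in P. falciparum. Incubate for 2.5 hours at room temperature in the dark, then compare cell and nuclear rims at identical laser power, gain and display range.

Hold the chosen diluent constant over the time course and note it with each image, or a staining difference could pass for nuclear remodelling. If the BSA piece has clearer rims, stain every time point that way.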